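Can a method manufacture what it appears to find? In electrospray analysis, a bacterial surfactant containing one sugar can give a weak signal for a two-sugar relative, probably by capturing sugar released inside the instrument. The list of natural products is then inflated.

Protein labeling offers another case. When the intended cysteine is tied up in a disulfide, lengthy exposure to maleimide dye labels amines instead, producing a fluorescent but incorrect probe. Each procedure appears to attach something where it was not expected.

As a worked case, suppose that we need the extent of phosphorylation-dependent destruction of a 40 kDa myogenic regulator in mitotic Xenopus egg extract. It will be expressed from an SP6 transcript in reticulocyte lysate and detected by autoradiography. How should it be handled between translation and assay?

Synthesis in a crude lysate offers the same opportunity for unplanned additions. Kinases stand in for the ion source or excess dye, and phosphate is the added piece. Its effect, established for one muscle factor, is to shorten the path in extract to a hyperphosphorylated form that evades destruction. Our regulator might therefore appear less degradable than it is.

To find out, divide the translation. Incubate one portion with bead-bound alkaline phosphatase for 30 minutes at 37°C, avoiding soluble enzyme, which would disturb the extract. Desalt both portions on spin columns to remove beads and free label. Dilute each tenfold into the same extract, and compare both the rates of loss and the final amounts.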